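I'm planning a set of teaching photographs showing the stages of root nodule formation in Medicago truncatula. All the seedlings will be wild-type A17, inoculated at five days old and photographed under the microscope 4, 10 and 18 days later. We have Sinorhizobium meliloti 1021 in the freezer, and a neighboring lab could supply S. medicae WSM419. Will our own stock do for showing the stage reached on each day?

Yes, use 1021. The choice of strain matters when you are deciding which stage a weak mutation impairs: the partial-function Medicago mutant nsp2-3 begins nodulating late with 1021, but without a visible early lag with WSM419. Your plants are all wild-type A17, which reaches the same stages with either bacterium on your three dates. A second strain would double the planting without changing the stages you show. Inoculate at an optical density (OD600) of 0.1, name the strain in the captions, and take the photographs as planned.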